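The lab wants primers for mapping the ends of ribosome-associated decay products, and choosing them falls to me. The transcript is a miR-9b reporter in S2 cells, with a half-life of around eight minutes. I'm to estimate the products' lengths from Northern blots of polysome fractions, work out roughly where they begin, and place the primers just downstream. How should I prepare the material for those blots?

A band on this blot comes from molecules that have lost part of their length but still sediment with ribosomes. While transcription runs, such molecules are faint beside the intact message, even with emetine. If I harvested that way, I might be designing primers from background.

A short transcription block beforehand makes them prominent, at least for one unstable S2 reporter, so that's my best starting point. I'll allow roughly a half-life, ten minutes, in actinomycin D at 5 µg/mL, followed by ten minutes with emetine added to 100 µg/mL.

I'll size only species that a 3′ coding-region probe detects, that a 5′ probe misses, and that largely disappear when the miR-9b sites are mutated. Poly(A) length will blur my position estimates, so the primers need some margin.

Some ends might form while ribosomes are frozen, and I can't say what proportion. I'll therefore label the map with the drug treatment. The primer order waits until I have clear bands from a shutoff-then-emetine harvest.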